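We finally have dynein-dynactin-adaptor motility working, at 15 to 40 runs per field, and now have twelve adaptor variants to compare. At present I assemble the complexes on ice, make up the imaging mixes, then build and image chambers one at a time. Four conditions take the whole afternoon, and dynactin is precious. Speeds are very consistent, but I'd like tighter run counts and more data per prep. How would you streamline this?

I'd switch to multichannel slides prepared in advance, with four to six lanes of about 5 µL each. Make one dynein-dynactin master mix and split it into 2 to 3 µL assemblies with saturating adaptor, staggered so that each incubates equally long. Dilute into a shared imaging mix just before loading.

Run four variants plus wild type per slide, recording five fields per lane with automated stage positions. Rotate the order across three independent days.

For tighter counts, report runs per micron of microtubule per minute, normalized to that slide's wild type. Aim for 200 runs per condition, which gives about 7% counting error, compared with 20% for one typical field.

Freeze dynactin in single-use aliquots, and reimage wild type at the end to catch declining activity.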